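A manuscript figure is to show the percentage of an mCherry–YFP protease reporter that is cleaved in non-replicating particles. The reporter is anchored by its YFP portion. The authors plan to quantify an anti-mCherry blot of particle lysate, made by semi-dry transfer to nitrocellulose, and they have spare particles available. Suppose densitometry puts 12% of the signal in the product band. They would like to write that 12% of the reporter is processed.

**Question 1. Why would that sentence be unsafe?**

It assumes that product and precursor are recovered equally and give equal signal per molecule. In lysates like these, anti-mCherry yields a several-fold smaller cleaved fraction than anti-GFP yields from the same material. The 12% may therefore understate processing by a wide margin.

**Question 2. Which measurements should the authors add?**

They should run duplicate lanes, probe one for mCherry and one with anti-GFP for the YFP portion, and calculate product/(product + precursor) from unsaturated exposures. They should also image mCherry release from permeabilized particles, where the anchor retains uncut reporter. This assay needs no transfer and is more consistent with the anti-GFP estimate.

**Question 3. What belongs in the figure?**

Each result belongs there under the name of its assay, because none is an absolute standard. The 12% should not be multiplied by a borrowed correction factor, though mCherry ratios can illustrate broad trends among samples blotted alike. The authors should describe the extent of processing using the anti-GFP percentage, with the release data shown beside it.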